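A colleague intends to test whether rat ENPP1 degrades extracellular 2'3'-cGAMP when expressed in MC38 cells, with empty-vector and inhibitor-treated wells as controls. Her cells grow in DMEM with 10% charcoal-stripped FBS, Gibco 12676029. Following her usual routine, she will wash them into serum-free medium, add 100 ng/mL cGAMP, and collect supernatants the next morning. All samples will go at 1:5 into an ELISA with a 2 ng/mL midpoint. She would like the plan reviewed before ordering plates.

Added cGAMP at 100 ng/mL survives overnight on ENPP1-negative MC38 cells in medium containing this serum, and it is degraded when they express active ENPP1. Her empty-vector wells should therefore finish close to where they start. At 1:5 they would reach the ELISA at about 20 ng/mL, ten times its midpoint, making her reference samples hard to quantify. Withdrawing serum may also stress the cells for no benefit.

The likeliest explanation for the persistence is that the serum carries little degrading activity. Whether that traces to charcoal treatment, the source lot or another processing step remains open, so she should confirm that her own lot behaves this way. I would revise the plan as follows.

1. Prepare replicate cell-free wells of DMEM with and without 10% of the serum. Add 100 ng/mL cGAMP and no inhibitor, and sample immediately and after 20 hours at 37 °C.
2. Accept the lot if neither condition falls further than replicates differ from one another. Get another lot if only the serum condition falls. Examine sample handling and the ELISA if the serum-free condition falls as well.
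3. Give the cells fresh DMEM with 10% of the accepted serum. This medium is workable, although it hasn't been shown to outperform ordinary FBS.
4. Add inhibitor to the designated control wells 30 minutes ahead. Adding it everywhere as a preservative would mask the rat enzyme's activity.
5. Bring cGAMP to 100 ng/mL, take a time-zero aliquot, and incubate for 20 hours at 37 °C.
6. Try 1:50 first for time-zero, cell-free, empty-vector and fully inhibited samples. For the rat construct, whose activity is still to be measured, include 1:5 as well.
7. Correct for dilution and express each final concentration as a fraction of its time-zero value.

Once the lot passes, she should drop the starvation step and proceed with these dilutions.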